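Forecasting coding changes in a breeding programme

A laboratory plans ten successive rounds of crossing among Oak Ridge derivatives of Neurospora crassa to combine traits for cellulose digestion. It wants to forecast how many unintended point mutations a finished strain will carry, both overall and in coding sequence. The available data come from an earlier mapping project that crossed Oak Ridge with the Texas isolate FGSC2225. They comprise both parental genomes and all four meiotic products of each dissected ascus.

The forecast needs the rate for genomes like those being bred. Oak Ridge performs repeat-induced point mutation (RIP), the main source of mutations in a cross. FGSC2225, or Mauriceville, is a natural rid mutant that largely does not. RIP precedes nuclear fusion, and a proficient partner does not rescue this isolate. Expect it to gain a handful of mutations per cycle while a proficient genome gains over a hundred. The pooled data look rich in RIP, yet their average would halve the forecast total.

1. Establish competence for each parent, including the breeding stocks. Inspect rid and run a pilot cross where activity is unknown. Any duplication intended to inactivate a gene belongs in a proven proficient background.

2. Count each 2:2 mutation once per ascus and trace it to a parent through flanking polymorphisms. Record 3:1 mutations apart.

3. Divide the genome into duplicates (self-alignments above 65% identity over at least 100 bp), their 400 bp flanks, and the rest. Divide each count by the fraction of simulated mutations recovered in its class.

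4. Examine each parent's pattern. Active RIP puts roughly nine in ten mutations in duplicates, mostly as C-to-T or G-to-A changes clustered on one strand. A few scattered changes suggest deficiency.

5. Divide each parent's corrected total by the number of asci. Use the proficient rate without halving it, and state the deficient rate separately. Average only when both parents are proficient.

6. Obtain the coding rate from the proficient parent's actual coding mutations. Scaling the total by the genome's coding fraction overestimates it about tenfold, because RIP concentrates in gene-poor repeats.

7. Multiply the total and coding rates by ten to forecast ten rounds between proficient parents.

The evidence on Mauriceville is limited, and its deficiency may be partial, so check it in step 4. Proficient strains also differ widely. Sequence asci from several early breeding crosses and revise the forecast accordingly.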